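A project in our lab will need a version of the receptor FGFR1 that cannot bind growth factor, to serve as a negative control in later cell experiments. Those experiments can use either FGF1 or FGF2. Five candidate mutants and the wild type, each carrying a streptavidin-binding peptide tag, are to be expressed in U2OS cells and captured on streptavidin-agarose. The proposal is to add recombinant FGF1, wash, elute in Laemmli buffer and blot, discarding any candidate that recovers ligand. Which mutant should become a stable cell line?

The detail that matters is the pairing of recombinant FGF1 with streptavidin-agarose. FGF1 binds strongly to these beads themselves, and Laemmli buffer releases it together with receptor-bound ligand. The proposed screen could therefore discard the very mutant you need.

1. Incubate FGF1 and FGF2 separately with empty resin at the planned dose and washes. Blot beside known input fractions and matching wild-type pull-downs, so that background can be judged against receptor binding.
2. Keep FGF1 if empty resin retains far less than receptor beads. If only FGF1 sticks, use FGF2 as below. If both stick, try other blocking, washes or supports and retest. This choice matters most, because a large background obscures the difference between weak binding and none.
3. Lyse cells in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40, with 1 mM PMSF and protease inhibitor cocktail. Sonicate briefly and clarify to remove debris. This recipe works for tagged FGFR1 from U2OS cells, though it is not necessarily the best one.
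4. Capture the receptor for one hour at 4°C. Wash with lysis buffer and then phosphate-buffered saline (PBS) to remove unbound protein.
5. Add 5 µg FGF2 per sample for one hour at 4°C. Treat an equal volume of empty resin identically to measure bead binding. Also include beads exposed to lysate lacking tagged receptor, to reveal binding to other captured material.
6. Wash with lysis buffer containing 0.3% Nonidet P-40, then PBS, to remove free ligand. Elute in Laemmli buffer and blot for FGF2 and FGFR1.
7. Calculate (FGF2 signal − empty-resin signal) / captured FGFR1, so that poor capture is not mistaken for lost binding.
8. Make the stable line from a well-captured mutant whose ligand signal stays at the control level. Because this assay does not measure FGF1 binding, use FGF2 in the later cell experiments.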